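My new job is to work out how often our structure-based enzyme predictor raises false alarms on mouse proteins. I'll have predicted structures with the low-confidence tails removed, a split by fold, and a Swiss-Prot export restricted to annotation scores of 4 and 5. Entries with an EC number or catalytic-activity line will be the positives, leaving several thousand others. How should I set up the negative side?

The easy move is to use everything left over. But a remainder is defined only by failing to be picked, so it inherits every true case that the picking rule overlooks. Detecting those cases then gets scored as failure.

If a mouse hydrolase has its activity recorded only under Gene Ontology, our predictor could recognise its active site and be penalised. I'd overstate the false alarms, and might send us off repairing something that works. Microbial Swiss-Prot entries do hide enzymes like this. For mouse it's a suspicion that I need to check.

The absence of those two annotations isn't evidence enough for a nonenzyme, and the score only tells me how much has been written. I'll gather the other fields for the whole remainder and apply ordered rules before running the model. Inhibitors, pseudoenzymes and noncatalytic subunits get screened first, so that a pseudokinase isn't promoted by its name. Explicit catalytic terms will mean enzyme, and name or family evidence likely enzyme. A recognised noncatalytic role with no catalytic evidence will mean nonenzyme, and the rest stay uncertain. After reading a sample of each grade, I'll compare predictions across them, and quote the nonenzyme rate with the uncertain entries both in and out.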